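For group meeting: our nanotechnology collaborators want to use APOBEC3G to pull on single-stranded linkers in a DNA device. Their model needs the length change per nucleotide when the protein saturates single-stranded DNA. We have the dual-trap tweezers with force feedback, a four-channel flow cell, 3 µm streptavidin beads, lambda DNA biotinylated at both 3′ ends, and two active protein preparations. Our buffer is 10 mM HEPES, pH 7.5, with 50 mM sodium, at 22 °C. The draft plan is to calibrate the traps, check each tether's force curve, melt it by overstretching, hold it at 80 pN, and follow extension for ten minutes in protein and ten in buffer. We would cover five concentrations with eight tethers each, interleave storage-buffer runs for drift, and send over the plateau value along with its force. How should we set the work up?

We can only report a change per nucleotide if we know how many single-stranded nucleotides carry the load. With a biotin at each 3′ end, our beads hold opposite strands, so only base pairing connects them. If melting goes to completion, each bead leaves with its own strand and we lose the tether. Any tether that survives at 80 pN is therefore incompletely melted, probably a mixture of peeled strand and overstretched duplex.

The displaced strands also remain attached, where they can bind APOBEC3G or reanneal. Protein could then drive further peeling, either breaking the tether or changing its length for reasons unrelated to the quantity we want. We might see a convincing plateau and divide it by 48,502 when only an unknown fraction of those nucleotides was available. The size of that error is uncertain, but the attachment problem follows directly from the labelling, and a normal duplex force curve wouldn't warn us.

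Drift worries us less, since the interleaved storage-buffer runs cover it. Deamination turns cytosine into uracil without cutting the backbone, so it should barely alter the length. Slow oligomerization could delay the plateau, but the time courses and washouts at five concentrations should reveal that. The length change will depend on force, which we already address by reporting the two together.

So we'll change the substrate to lambda DNA biotinylated at the 3′ and 5′ ends of the same strand. We'll overstretch it in the buffer channel under gentle flow to carry off the unattached complement, and accept a tether only when its return curve matches full-length single-stranded DNA with no reannealing. The protein series can then proceed as drafted.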